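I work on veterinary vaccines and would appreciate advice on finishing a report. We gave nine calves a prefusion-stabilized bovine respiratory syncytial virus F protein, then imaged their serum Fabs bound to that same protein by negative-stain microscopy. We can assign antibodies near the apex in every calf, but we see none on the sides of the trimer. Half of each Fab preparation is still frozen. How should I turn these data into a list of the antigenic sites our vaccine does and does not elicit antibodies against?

Use the frozen Fabs to map every calf on a second F trimer before listing any site as untargeted. In HIV Env mapping, the vaccine's own trimer can miss conserved-site antibodies that a related trimer reveals, possibly because fewer strain-specific antibodies bind. Support for this is slim, so treat its value for F as something to test.

Choose a stable prefusion trimer from a strain the calves have not encountered, and confirm serum binding by ELISA. It should conserve the lateral sites while differing elsewhere. Bovine F proteins are very similar to one another, so recombinant human RSV F is also worth screening.

Prepare these complexes separately under your original conditions, and collect comparable particle numbers. Record sites and any trimer disassembly for each calf on each protein. Then merge the two lists, keeping your apex assignments even if the new probe loses them. This gives a minimum repertoire.

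If new sites appear, repeat the original complex to check for sampling variation. Test lateral sites that remain empty by competition with known monoclonal antibodies, and report them as undetected with the two proteins used.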